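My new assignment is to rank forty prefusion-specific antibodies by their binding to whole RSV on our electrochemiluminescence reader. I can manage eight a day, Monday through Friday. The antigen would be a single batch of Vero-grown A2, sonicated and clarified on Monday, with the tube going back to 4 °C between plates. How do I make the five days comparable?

One tube won't give me one antigen. Sonicated virus may have little prefusion F even on Monday, and by Thursday almost none will remain, although I've added nothing to it. My ranking would partly reflect the calendar. I'll ask for a harvest at 60–63 hours, clarified cold without sonication. Immediate treatment with about 0.05% formaldehyde at 25 °C for 24 hours, followed by dialysis into 550 mM sodium chloride, would slow the decline. For ranking, though, one sitting is simplest, so I'll book help and run all forty on harvest day.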